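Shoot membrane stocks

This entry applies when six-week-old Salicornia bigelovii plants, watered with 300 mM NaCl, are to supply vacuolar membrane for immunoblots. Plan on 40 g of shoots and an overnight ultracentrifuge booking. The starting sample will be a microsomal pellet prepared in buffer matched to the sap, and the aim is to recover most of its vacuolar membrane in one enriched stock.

1. Load resuspended microsomes on continuous 20–45% sucrose. This tonoplast bands at an estimated 1.12 g/mL (26–31%), so harvesting above a 22% step risks leaving much behind.
2. Centrifuge for 14 hours at 100,000 × g and 4°C to separate membranes by density.
3. Draw twelve 2 mL fractions and use refractometry to establish their densities.
4. Blot equal volumes, so signals reflect recovery, for V-ATPase and the contaminant markers PsbA and plasma membrane H⁺-ATPase.
5. Pool the V-ATPase peak as your stock, since it marks the tonoplast.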